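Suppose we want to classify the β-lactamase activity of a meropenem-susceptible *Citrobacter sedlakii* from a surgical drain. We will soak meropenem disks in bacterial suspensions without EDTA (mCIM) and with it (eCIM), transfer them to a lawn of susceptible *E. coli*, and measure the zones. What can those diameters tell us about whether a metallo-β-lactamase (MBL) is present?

A zone reflects the drug left in the disk. Roughly, drug lost = cell number × activity per cell × time. A heavy inoculum therefore lets a weak serine enzyme erase the zone, even when the MIC is low.

Inferring an MBL assumes that EDTA restores the zone only by disabling a zinc enzyme. Yet *C. sedlakii* with extra SED-1 gene copies can be positive in both tests with no MBL. EDTA might suppress the isolate or sensitize the lawn, but neither explanation is established.

Low MICs, ceftazidime-avibactam susceptibility and negative PCR cannot separate the possibilities, because IMP-27 producers can share them all.

We therefore need an inhibitor that acts on serine enzymes and spares MBLs. Incubate imipenem and imipenem-relebactam disks separately, each with a 1 µL loopful in 2 mL broth, for four hours at 35°C, then plate them. Lacking a cutoff, compare with KPC, NDM and carbapenemase-negative controls. Even partial recovery supports serine activity, which includes KPC.

Thus, for a double positive without an MBL gene, leave the class unconfirmed and keep precautions while running this comparison, then sequence whatever remains unresolved.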